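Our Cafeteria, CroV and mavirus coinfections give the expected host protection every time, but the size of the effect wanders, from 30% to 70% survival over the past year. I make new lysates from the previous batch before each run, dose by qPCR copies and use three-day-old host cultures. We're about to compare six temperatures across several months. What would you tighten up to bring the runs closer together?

I'd stop making each lysate from the last one. Serial passage shifts the ratio of infectious particles to genome copies, and any mavirus carried in the CroV stock changes its potency, so equal qPCR doses needn't be equal infections.

Make one batch of each virus, big enough for the whole study, from your earliest good stocks. Confirm that the CroV is mavirus-free, and titre it by endpoint dilution. Titre mavirus by dilution with a fixed helper dose and a qPCR readout. Keep both at 4 °C and retitre before each run. Free mavirus may lose all infectivity on freezing, so use single-use aliquots at -80 only if a trial thaw retains activity. If it fades in the fridge, freeze a host clone carrying integrated mavirus as a fixed source. Check that it reactivates, then make each batch by CroV induction and one low-dose amplification, filtering out CroV and using it within about two weeks. Run a small dose grid and choose a combination giving about 50% survival, so temperature can move it either way.

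The host is the next suspect, since three-day-old cultures can differ in growth phase and bacterial food. Infect at a fixed density in exponential growth, and restart regularly from a frozen, uninfected bank. Comparing old and new lysates on two independently grown host cultures in one afternoon should show which matters more.

Run all six temperatures together in each repeat if possible, or include a reference temperature every time. Acclimate the hosts for several generations, and include uninfected and CroV-only controls at each temperature. Count over a time course, because a single fixed endpoint will confuse slower lysis in the cold with better protection.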